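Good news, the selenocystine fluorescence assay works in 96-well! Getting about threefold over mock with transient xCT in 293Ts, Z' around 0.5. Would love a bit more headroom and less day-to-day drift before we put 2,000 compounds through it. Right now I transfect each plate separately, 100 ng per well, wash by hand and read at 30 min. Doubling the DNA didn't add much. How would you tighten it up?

I'd stop transfecting plates separately, since that's probably your main source of drift. Transfect one large batch in flasks, pool the cells at 24 hours, and seed about 40,000 to 50,000 per well for assay the next day. Better still, freeze the batch in single-use aliquots alongside matched mock cells, and check that a thawed vial keeps the window. Your screen is only 25 plates at 80 compounds each, so one batch can cover it and the retests.

For headroom, cotransfect CD98hc (SLC3A2), starting at 1:1 with the same total DNA. xCT needs it to reach the surface, and the DNA plateau suggests it may be limiting. Also run mock cells with 10 µM erastin or 500 µM sulfasalazine. If their signal falls, some of your background is endogenous xCT, and inhibited transfected cells are the better zero.

Washing is the next thing to tighten, because 293Ts lift easily. Use poly-D-lysine-coated black plates and a gentle plate washer, or an electronic multichannel on slow, with the same order and timing throughout. Keep the uptake buffer at 37°C and free of cystine and glutamate, and make the selenocystine working solution and detection mix fresh.

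Then run one optimisation plate with 5, 10, 20 and 30 minutes of uptake at half, one and two times your current substrate concentration. If the xCT wells plateau while mock keeps climbing, a shorter uptake will widen the window. Stay in the linear range and fix the development time separately.

Before screening, run control plates on three days, aiming for Z' consistently above 0.6 at your final DMSO concentration. Put eight vehicle and eight inhibitor wells on every plate and normalise within it. If drift persists, make a doxycycline-inducible stable pool.

When hits come in, retest them by adding compound only at the detection step, and check cell number. Quenchers, selenol-reactive compounds and anything that detaches cells will all look like inhibitors.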